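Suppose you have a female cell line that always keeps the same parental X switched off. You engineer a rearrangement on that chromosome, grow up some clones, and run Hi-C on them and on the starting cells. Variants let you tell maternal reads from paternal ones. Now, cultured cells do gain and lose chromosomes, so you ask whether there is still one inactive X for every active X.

Answer that using only trans pairs, those linking different chromosomes. Pairs within a chromosome exaggerate the inactive X, sometimes enough to mimic an extra copy in a fifth of cells. Can you divide by the starting line? Not safely, because rearranged clones can exaggerate it more. So discard pairs linking the two X homologs, assign each trans end by its own variants, and divide the inactive-to-active ratio by the same parental ratio summed over balanced autosomes. The evidence is narrow, so check against genomic DNA when you can.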